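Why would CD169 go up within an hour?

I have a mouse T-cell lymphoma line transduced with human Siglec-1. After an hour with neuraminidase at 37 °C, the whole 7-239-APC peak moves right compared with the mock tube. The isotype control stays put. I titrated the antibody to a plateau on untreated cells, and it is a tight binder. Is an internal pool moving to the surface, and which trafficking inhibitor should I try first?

Hold off on inhibitors, because that shift is expected even at constant receptor numbers. Siglec-1 engages neighboring sialic acids on the same membrane. Each contact is weak, but the ligands are tethered densely, which plausibly lets them compete with 7-239 or obstruct its epitope. Your plateau does not prove that you labeled everything.

The most informative control is a parallel tube stained with 7D2. Both clones recognize the terminal domain and block ligand binding, but 7D2 gains only slightly from desialylation.

Titrate each on mock and digested cells, and verify digestion by a drop in MAL-II binding. Calculate R = (digested median − background)/(mock median − background) for each antibody. If R for 7D2 stays near one while R(7-239)/R(7D2) repeatedly exceeds one, you have uncovered receptor that was already there. GM3 liposome binding should increase too, and Siglec-1 blockade should prevent it.

The supporting data are sparse, so measure the size of the shift yourself. Revisit trafficking if 7D2 also rises substantially and surface biotinylation with immunoblotting confirms extra protein.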